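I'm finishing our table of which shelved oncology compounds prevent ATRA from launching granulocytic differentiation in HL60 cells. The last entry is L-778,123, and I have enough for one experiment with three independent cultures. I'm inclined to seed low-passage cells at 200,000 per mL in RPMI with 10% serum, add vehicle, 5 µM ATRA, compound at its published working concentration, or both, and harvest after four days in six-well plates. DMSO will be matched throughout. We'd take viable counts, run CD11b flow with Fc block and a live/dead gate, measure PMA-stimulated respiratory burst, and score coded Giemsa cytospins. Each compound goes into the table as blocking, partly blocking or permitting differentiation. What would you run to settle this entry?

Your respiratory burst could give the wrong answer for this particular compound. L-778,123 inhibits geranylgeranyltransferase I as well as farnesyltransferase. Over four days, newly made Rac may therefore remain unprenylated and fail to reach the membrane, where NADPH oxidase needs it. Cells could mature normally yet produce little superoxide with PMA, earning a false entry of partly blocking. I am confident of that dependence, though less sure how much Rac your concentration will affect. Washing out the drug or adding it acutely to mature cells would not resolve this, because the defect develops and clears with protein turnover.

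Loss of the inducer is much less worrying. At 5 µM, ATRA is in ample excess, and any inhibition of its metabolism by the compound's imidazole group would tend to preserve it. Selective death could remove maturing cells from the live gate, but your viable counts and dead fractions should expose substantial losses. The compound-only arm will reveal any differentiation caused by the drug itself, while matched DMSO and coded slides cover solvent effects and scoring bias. None of those controls, however, shows that the remaining assays work when prenylation is inhibited. What has to happen between a gene switching on and each signal appearing? Surface staining needs membrane delivery, which prenylated proteins help to direct, and lobulation needs remodelling of an envelope built partly from farnesylated lamins. There is thus a risk that low CD11b, round nuclei and a weak burst would agree simply because they share the drug's target.

Since your table asks whether ATRA launches differentiation, I would let granulocytic mRNAs decide. Keep the four arms and three cultures, and remove an aliquot on day three for RT-qPCR of ITGAM, ITGB2 and JAML against references verified as stable. This uses no extra compound.

Call a block only if viable cells fail to induce the panel above vehicle and compound-only levels. Induction resembling ATRA alone means permitting, and a reduction clearly beyond variation between cultures means partly blocking. Report flow, burst and morphology separately, because transcripts do not establish functional maturity.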